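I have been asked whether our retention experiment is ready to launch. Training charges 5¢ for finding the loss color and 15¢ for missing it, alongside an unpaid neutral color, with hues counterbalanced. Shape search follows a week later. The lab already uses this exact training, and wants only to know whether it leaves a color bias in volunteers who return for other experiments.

I notice that the penalized response is still the better of two outcomes. Such responses are probably reinforced, and here finding the color saves 10¢. Any capture could therefore come from relative reward.

That would mislead us if we claimed that costly attention produces capture. For that claim, I would put probabilistic losses on correct responses, score misses as zero, equate correct counts and check for withholding.

But we are asking only whether this training leaves a bias after a week. A leftover bias would contaminate later experiments whatever its origin, and changing the payoffs would mean testing a procedure we don't use. I'll approve the plan as written and compare loss with neutral distractors on day seven.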